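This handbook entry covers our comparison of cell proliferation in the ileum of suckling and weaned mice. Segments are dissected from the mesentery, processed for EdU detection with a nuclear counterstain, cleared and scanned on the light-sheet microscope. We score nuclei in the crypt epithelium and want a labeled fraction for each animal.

1. Confirm the target layer, because it determines region selection. Wall nerve measurements need 3D surface inspection for complete plexuses and removal of bright incoming bundles, since outer muscle can detach unnoticed with the myenteric plexus. Crypt epithelium lies in the mucosa, so neither issue affects this count.
2. Outline whole crypts at the usual position, avoiding visible tears, because partial crypts distort the fraction. Use coded files to prevent biased selection.
3. Divide EdU-positive epithelial nuclei by all epithelial nuclei in those crypts, which accounts for crypt size. No further trimming is needed.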